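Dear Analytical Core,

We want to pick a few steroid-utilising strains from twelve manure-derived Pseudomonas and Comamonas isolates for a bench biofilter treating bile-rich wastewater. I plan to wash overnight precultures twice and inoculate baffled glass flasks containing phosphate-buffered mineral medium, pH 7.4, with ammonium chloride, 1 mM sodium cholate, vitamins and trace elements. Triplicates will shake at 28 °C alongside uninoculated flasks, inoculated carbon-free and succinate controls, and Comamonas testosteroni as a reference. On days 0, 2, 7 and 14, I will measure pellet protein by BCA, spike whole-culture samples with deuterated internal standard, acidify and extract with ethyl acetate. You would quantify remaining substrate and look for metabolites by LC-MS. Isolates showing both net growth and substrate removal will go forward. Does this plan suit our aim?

My first thought is that cholate is a detergent as well as a carbon source, so it could injure the cells it is meant to feed. At 1 mM, however, it is roughly tenfold below the concentration at which micelles form, and these Gram-negative genera generally tolerate bile salts well. At pH 7.4 it remains ionised and soluble, so I expect little loss to glass or precipitation with trace metals. The uninoculated flasks would reveal any appreciable abiotic disappearance.

Next I wonder whether anything else could feed the cells. Vitamins, preculture carryover and stored polymers might support slight growth, but washing limits carryover and the carbon-free flasks measure what remains. Cholate supplies about 290 mg of carbon per litre, which I roughly estimate could yield 50 to 150 mg of protein per litre, comfortably measurable. Ammonium and reducing metabolites can disturb BCA colour development, but they mostly leave with the supernatant. Fast growers may lyse by day 14, although days 2 and 7 should catch their increase.

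Acidification also makes cholic acid less soluble, which would matter if you discarded solids afterwards. Here the whole culture is extracted, the protonated acid moves into ethyl acetate, and the standard added beforehand tracks recovery and ion suppression. Cholate merely stuck to cells is therefore unlikely to be scored as consumed. Acid could dehydrate some hydroxyketone intermediates, and very polar products may extract poorly, but that affects the metabolite inventory rather than the choice of strains.

Finally, an isolate could simply oxidise a hydroxyl group, removing the parent signal without using the steroid skeleton. Your requirement for net growth guards against that, while the metabolite search should help expose partial degraders. Succinate and the reference strain make negative results interpretable.

I am fairly confident that the risk of selecting the wrong isolates is low, because each plausible artefact is either small under these conditions or already controlled. I would go ahead as planned.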